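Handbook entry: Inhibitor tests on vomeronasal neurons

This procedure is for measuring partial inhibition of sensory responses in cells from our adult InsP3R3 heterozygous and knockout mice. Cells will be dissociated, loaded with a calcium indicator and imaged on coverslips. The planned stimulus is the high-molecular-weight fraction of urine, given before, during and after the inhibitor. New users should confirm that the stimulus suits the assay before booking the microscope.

1. Check the readout. In slice voltage clamp at −70 mV, dilute urine gives a few picoamperes, while the steroid E1050 gives hundreds in responsive apical neurons, making a switch attractive.
2. Note that this assay images dissociated cells. Here the urine fraction and 100 µM E1050 give similar calcium peaks, so switching gains little signal.
3. Calculate 1 − (drug peak/control peak) per cell after subtracting baseline, because cells differ in response size.
4. Confirm washout to distinguish inhibition from rundown, and proceed with the urine fraction as planned.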